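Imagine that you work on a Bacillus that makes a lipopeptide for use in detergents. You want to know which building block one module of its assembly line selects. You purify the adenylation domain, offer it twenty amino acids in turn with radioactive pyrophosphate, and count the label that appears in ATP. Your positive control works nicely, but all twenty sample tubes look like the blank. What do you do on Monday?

Most of us would reclone. Yet labelling ATP requires the reverse reaction, and a healthy domain may run effectively only forwards. We don't know how often, so check yours. Repeat the whole panel overnight with hydroxylamine, which traps the adenylate directly. Add acidic ferric chloride, spin, and read at 540 nm against controls lacking enzyme or amino acid. Confirm the winner by the intact mass of a carrier-bearing construct, using about two equivalents of amino acid and ATP. Given more, some domains attach several residues, and your expected single-residue peak disappears.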